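Can a quality standard throw away good data? Certain small immune cells from mouse tumours carry tiny proton currents. Electrical leak distorts the voltage at which these currents seem to reverse, so the usual demands for a large current and a textbook reversal voltage would probably reject many valid recordings. Physiologists instead identify the channel by its response to pH and a blocker.

In general, a standard drawn from typical specimens can exclude an entire atypical class.

Exercise.

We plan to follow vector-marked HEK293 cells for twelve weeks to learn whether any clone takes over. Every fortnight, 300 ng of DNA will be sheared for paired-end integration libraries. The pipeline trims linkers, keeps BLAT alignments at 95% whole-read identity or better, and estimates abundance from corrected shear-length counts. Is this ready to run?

Solution. The pipeline also admits data by closeness to an ideal, so a group sharing a large enough departure from it can be lost wholesale. The ideal here is the reference genome, and the group is one clone's reads, which share a flank. Probably through local differences from the reference, nearly all can fail, inflating the other clones and hiding a takeover. Unlike a rejected recording, the clone is never even seen.

The plan therefore needs changing, since 95% identity can silently remove even the leading site. Use BWA-MEM and judge reads by mapping quality, an exact match over the first three genomic bases, and at least 60 aligned bases. Try the settings on clones of independently measured copy number: k copies should give k major sites near 1/k each.

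Separately, dominant clones exhaust the available shear lengths and read low despite correction. Count unique molecular identifiers in the linker instead, or check large clones against raw reads.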